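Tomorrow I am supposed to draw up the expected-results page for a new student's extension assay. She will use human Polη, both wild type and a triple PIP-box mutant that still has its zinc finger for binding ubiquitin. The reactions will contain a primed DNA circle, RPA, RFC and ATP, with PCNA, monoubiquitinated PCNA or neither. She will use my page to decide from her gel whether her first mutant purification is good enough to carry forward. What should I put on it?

Above all, I must have her compare the mutant with its own no-clamp reaction and expect less extension with either clamp. Left to intuition, she might predict no effect from PCNA and a boost from ubiquitin, then throw out good protein. That boost requires at least one PIP box.

I will also have her confirm wild-type stimulation, troubleshooting the assay if it is absent, and check that basal mutant activity is clearly measurable and matches a reference. If those hold and both clamps inhibit, my page will tell her to carry on.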